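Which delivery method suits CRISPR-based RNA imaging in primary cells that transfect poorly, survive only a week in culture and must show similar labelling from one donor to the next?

I'd electroporate preassembled dCas13 protein and dye-labelled guide. It works within hours and avoids donor differences in expression.

1. Assemble the complex for 15 minutes at room temperature, starting near 1 µM with roughly equimolar guide.
2. Use your cell type's nucleofection programme and titrate dose once against viability.
3. Image at 4 to 24 hours, since the signal fades.
4. Keep reagent batch, cell number and culture day constant, and include a non-targeting guide for every donor.

Validate against smFISH, starting with an abundant or repetitive RNA. For several days of imaging, lentivirus is better, though expression takes about three days and varies between donors. If electroporation kills adherent cells, try bead loading the same complex.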